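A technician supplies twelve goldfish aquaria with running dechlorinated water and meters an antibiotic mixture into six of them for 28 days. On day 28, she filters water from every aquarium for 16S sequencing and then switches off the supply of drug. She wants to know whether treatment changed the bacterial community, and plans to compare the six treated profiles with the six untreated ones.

Tank water holds a changing population, with bacteria added by growth and shedding and removed by outflow. We can derive the appropriate grouping from that turnover.

In a well-mixed volume V with flow Q, material that is no longer supplied obeys dC/dt = −(Q/V)C. The fraction left after t days of washout is therefore exp(−Qt/V). This ignores regrowth and reseeding, but suggests why water can resemble controls within a week while skin remains altered. Such samples need labelling by their measured divergence, as do those from roughly the first two weeks of low dosing.

She filtered before stopping the drug, so t = 0 and the fraction is 1. Four weeks also takes her well past the expected onset. Her planned grouping is right.

She should calculate Bray–Curtis dissimilarities at equal depth and run PERMANOVA on treatment, permuting aquaria. The effect size is R² = treatment sum of squares / total sum of squares. Random grouping gives treatment, on average, one of the n−1 degrees of freedom, so she should read R² against 1/11, or about 0.09.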